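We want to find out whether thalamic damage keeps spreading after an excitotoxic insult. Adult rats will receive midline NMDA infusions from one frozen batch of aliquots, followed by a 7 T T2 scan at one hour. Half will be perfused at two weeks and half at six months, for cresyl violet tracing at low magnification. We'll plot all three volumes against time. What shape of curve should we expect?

Uneven NMDA potency would be most people's first concern, but your single batch takes care of it.

What catches my eye is that the points on your curve don't measure the same thing. Whenever a readout includes a passing response to damage, the fading of that response looks like a change in the damage itself. It can also hide a real trend in the opposite direction.

Your first point largely represents oedema. At 7 T the bright region can be sharp and at its biggest by one hour, averaging around five times the eventual lesion. Your later points depend on a stain that colours glia too, and can capture only about half the neuronal loss. Those estimates may fall by more than half again over six months, probably because the gliosis recedes. So you may well get a steep decline even if the neuron-free volume never changes, and wrongly conclude that the lesion heals. Results differ among labs, so check this in your own material.

Take the scan off the curve. Use it to identify failed infusions, which, like vehicle, give little signal, and calibrate the cutoff against histology. At both survival times, stain for NeuN (1:2000, 18 hours at room temperature) alongside cresyl violet. Outline the neuron-free zone, including gliosis, and compare spared volume with age-matched shams if tissue has collapsed. Judge spread from those NeuN measurements.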